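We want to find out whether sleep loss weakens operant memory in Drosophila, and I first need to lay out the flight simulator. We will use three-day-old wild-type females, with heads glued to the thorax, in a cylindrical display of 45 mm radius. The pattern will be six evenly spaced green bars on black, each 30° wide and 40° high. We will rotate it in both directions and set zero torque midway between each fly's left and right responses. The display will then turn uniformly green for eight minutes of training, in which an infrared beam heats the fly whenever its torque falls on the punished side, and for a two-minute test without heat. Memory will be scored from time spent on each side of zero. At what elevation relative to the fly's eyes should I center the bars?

What do the bars have to do? They only need to drive clear left and right optomotor responses so that I can place zero between them. Eye level is the natural candidate, since a pattern rotating about the vertical axis moves fastest across the retina at the horizon.

Could elevation bias that zero? If it changed the strength of both responses equally, their midpoint would stay put. Six evenly spaced bars surround the fly, and rotation runs both ways, so I see nothing in a level pattern that favors one side. An individual fly may be lopsided, but raising or lowering the bars offers no predictable cure.

Might the fly fixate a bar instead of following the rotation? The pattern repeats every 360° ÷ 6 = 60°, so 30° bars make a regular grating with equal light and dark widths. It offers no unique landmark and is far too coarse to alias on ommatidia spaced about 5° apart.

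Does gluing the head matter? It stops the fly from adjusting her gaze, but a band extending 40° ÷ 2 = 20° above and below the horizon will still cover the eye's equator despite modest differences in mounting pitch. The tether comes from above, so it should leave this band clear.

Could the bars' position become a cue for heat or affect the memory test directly? I can dismiss that because the display is uniformly green throughout training and testing, and punishment depends only on torque.

Where, then, would I put them? I would center the bars at 0° elevation, level with the fly's eyes. At your radius, they extend 45 mm × tan 20° ≈ 16.4 mm above and below that level. I expect robust turning in both directions, and I am confident that this standard placement suits your experiment.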